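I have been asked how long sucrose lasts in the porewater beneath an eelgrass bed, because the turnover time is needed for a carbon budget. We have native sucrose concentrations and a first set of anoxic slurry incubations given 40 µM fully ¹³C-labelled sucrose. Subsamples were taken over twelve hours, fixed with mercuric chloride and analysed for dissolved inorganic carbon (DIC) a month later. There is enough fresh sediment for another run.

Turnover time is pool size divided by consumption rate, and respiration supplies only part of that rate. Before using even that part, I need to know when the CO₂ formed. Those vials held leftover sugar for a month, and even about 4 mM mercuric chloride may leave cells active. Our addition contains 480 µM ¹³C, so respiring a tenth during storage would add 48 µM. Autoclaved controls would look fine because they contain no survivors.

I therefore need a separate record of sucrose loss, which also gives me total consumption. I will rerun the incubation.

1. At every time point, including zero, I withdraw 5 ml and replace it with nitrogen.
2. I filter at 0.2 µm and immediately freeze 2 ml, unpoisoned, at −20 °C. This is the step I cannot make up later.
3. I seal 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride and refrigerate it. The waste is hazardous.
4. I measure labelled and unlabelled sucrose in the frozen portion by GC-MS against salinity-matched standards.
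5. I acidify the vial with 50 µl of 20% phosphoric acid and measure ¹²CO₂ and ¹³CO₂.
6. I calculate excess ¹³C as E = [DIC] × (sample ¹³C atom fraction − natural atom fraction), expecting roughly zero at the start.
7. I reject and report vials where E exceeds 12 × (initial − remaining labelled sucrose) by more than the combined measurement error.
8. I regress the rest against time, allowing for withdrawals, headspace CO₂ and slurry dilution, then divide by the labelled fraction of the sucrose pool.

The turnover time will come from sucrose loss, and the screened DIC will tell the budget how much is respired. Because biomass and fermentation products also take carbon, small failures can pass my screen. I will therefore first add label to fixed slurry water and compare immediate readings with month-old ones.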